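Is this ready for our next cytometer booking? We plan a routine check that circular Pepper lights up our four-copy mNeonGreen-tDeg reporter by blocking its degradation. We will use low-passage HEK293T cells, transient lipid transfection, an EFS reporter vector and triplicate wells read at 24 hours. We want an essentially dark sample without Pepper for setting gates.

Your gate assumes that the cell can contain whatever you make it produce. High output often defeats such containment and blurs the control. In forebrain organoids, a cAMP-producing enzyme placed outside cilia as a control changes cell fate too, possibly because prolonged production spills between compartments.

For you, the spillover is reporter surviving without Pepper. Your gate would sit too high and exclude real responders.

So change the vector first. Darkness requires a limited range of expression, and EFS exceeds it in these cells, probably by outrunning degradation. You would get a bright control and about twofold activation. Use UbC, which gives about tenfold, and compare the weaker miniCMV, which gives about sixfold. Test both with and without Pepper at 24 hours, and confirm a nearly dark control before setting gates.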